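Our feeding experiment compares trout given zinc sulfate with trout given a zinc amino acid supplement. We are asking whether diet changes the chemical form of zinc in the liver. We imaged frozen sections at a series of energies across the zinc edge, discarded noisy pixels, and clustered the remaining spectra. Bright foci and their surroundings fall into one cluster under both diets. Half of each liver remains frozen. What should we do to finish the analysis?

Collect bulk XANES from the frozen liver halves and compare each with the foci from the same fish. Your noise filter favors zinc-rich pixels, so the surviving surroundings may simply be moderately enriched. A single cluster is therefore compatible with a large, chemically different pool in the discarded pixels, and diet could be acting there.

Keep the tissue frozen during preparation and measurement. Use common standards and energy calibration for all fits, then test whether a mixture of retained spectra reproduces each bulk spectrum. Failure points to missed zinc or a handling artifact.

Next, place the retained pixels on the intensity histogram, allowing for thickness. Divide their background-subtracted zinc counts by the total in a representative, unfiltered map taken above the edge. This gives the share of zinc your clustering describes. If it is small, sum the discarded spectra to examine the remainder.

Test the diet effect on the bulk fits. Liver may turn out to have no distinct dilute pool, but your clustering cannot establish that.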